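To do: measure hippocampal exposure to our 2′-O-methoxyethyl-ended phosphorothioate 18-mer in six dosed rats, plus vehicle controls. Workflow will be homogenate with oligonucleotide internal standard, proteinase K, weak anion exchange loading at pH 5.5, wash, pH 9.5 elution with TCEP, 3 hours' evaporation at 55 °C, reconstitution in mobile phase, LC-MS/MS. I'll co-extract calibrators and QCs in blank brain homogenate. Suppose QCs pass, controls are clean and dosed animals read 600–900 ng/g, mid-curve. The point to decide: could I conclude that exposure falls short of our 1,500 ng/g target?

To turn a true 1,500 ng/g into 600–900, I would need to lose 40 to 60% of the drug from dosed samples beyond whatever the calibrators lose, and without the internal standard correcting it. So I am looking for a step that treats them differently.

I start with chemical damage. Three hours at 55 °C could allow some sulfur-to-oxygen exchange in the backbone, shifting the mass out of my transition. TCEP is there to limit oxidation, but it is also acidic and nonvolatile, so as ammonia evaporates, the residue could acidify and promote depurination. Yet the same molecule in my calibrators experiences the same eluent, heat and drying. Any such damage would cost sensitivity without selectively lowering the dosed samples, and erratic damage should show in the QCs.

The same reasoning covers breakthrough at pH 5.5, incomplete elution at pH 9.5, sticking to plastic or steel, and incomplete redissolution. All occur in matched brain matrix with internal standard present, and my readings are mid-curve, away from the low end where adsorption matters most.

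What spiked QCs cannot fully mimic is drug that has entered cells and bound proteins in the living rat. However, that binding is noncovalent, and homogenisation followed by proteinase K is well suited to releasing it. The modified ends and backbone also resist nucleases during digestion. Leaving about half trapped in a properly digested sample seems unlikely. Shortened metabolites formed in vivo would go uncounted, but that is correct for an assay of the parent drug.

I would conclude that hippocampal exposure to the intact 18-mer falls short at this sampling time, at about 40 to 60% of target. Even allowing 20% for assay bias, the highest animal stays below 1,500 ng/g, so I would turn next to dose, delivery and timing.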